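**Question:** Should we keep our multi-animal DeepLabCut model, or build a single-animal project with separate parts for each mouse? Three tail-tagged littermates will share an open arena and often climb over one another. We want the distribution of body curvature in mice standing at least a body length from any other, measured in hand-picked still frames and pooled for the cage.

**Best answer:** Tagged animals that pile together do make the second option tempting. Trackers that group detections into individuals lose points and exchange identities under overlap, probably because the grouping becomes ambiguous. When poses during contact matter, naming each mouse's parts in a single-animal project can recover more correct points, whereas extra labeling barely helps.

To affect a result, though, those errors have to reach the data being analyzed. You measure only mice that stand well apart, so points dropped in a pile never enter your sample. A swapped identity might persist after the mice separate, but a pooled distribution is the same whichever name each value carries.

Keep your multi-animal model, and calculate curvature from the selected frames as planned.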